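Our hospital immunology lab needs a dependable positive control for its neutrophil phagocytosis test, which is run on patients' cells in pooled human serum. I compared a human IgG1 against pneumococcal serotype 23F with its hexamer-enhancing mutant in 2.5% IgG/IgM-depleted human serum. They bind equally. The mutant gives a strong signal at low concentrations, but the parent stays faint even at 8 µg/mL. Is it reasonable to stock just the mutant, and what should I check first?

Yes, stock the mutant. A faint parent can mislead when human serum is used to choose antibodies for mouse protection, because that parent may work much better with mouse complement. Then you would add 2.5% mouse serum and a heated counterpart to the screen. Your reagent will be used in human serum, so your comparison already answers the right question.

Finish with the usual checks. Titrate twofold from 8 µg/mL using healthy donor neutrophils. Opsonize fluorescent bacteria for 20 minutes at 37°C, add one neutrophil per ten bacteria, shake for 30 minutes, and fix. Include no antibody, an irrelevant IgG1, and each antibody in serum heated at 56°C for 30 minutes. Heating should remove complement-dependent uptake. Confirm internalization by confocal microscopy.

Repeat in 5% normal human serum and in your routine pool, since natural antibodies can raise the background. Choose a concentration whose raw mean fluorescence reliably clears that background across donors. If the parent never matches the mutant's uptake, report the mutant's advantage as a lower bound and proceed.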